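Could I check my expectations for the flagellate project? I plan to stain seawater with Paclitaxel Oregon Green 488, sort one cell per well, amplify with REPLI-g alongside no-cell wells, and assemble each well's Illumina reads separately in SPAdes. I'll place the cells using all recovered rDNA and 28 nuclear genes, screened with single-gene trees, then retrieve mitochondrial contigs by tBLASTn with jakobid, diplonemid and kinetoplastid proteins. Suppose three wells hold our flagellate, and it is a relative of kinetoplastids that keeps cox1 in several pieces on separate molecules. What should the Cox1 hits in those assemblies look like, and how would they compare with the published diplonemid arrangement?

The main thing I would ask is whether these tools suit small, fragmented mitochondrial chromosomes. REPLI-g works best on long or circular templates, and small circles often amplify especially well, so diplonemid-like molecules should be recoverable. Coverage will be uneven, and SPAdes may break contigs at noncoding repeats shared between chromosomes. That limits recovery of whole molecules, but the unique coding pieces should generally survive.

tBLASTn relies on a recognisable protein sequence being encoded in the DNA. Very short modules, or extensive kinetoplastid-style RNA editing, could hide pieces. However, Cox1 is highly conserved, and pieces of several dozen codons should usually be detectable unless heavily edited. Allow for TGA encoding tryptophan, and treat missing stretches as undetected sequence.

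Stray diplonemid DNA could also imitate your result. It would have to enter all three wells, miss the blanks and leave no trace in the rDNA or nuclear gene trees. That is possible for an abundant mitochondrial molecule in one well, but unlikely across three independently sorted and assembled cells. Matching pieces across your wells, distinct from known diplonemid sequences and absent from unrelated cells, would make it a remote explanation.

You should therefore see several contigs, each matching a different, limited stretch of Cox1, with noncoding sequence on either side. Aligned to a reference protein, the hits should tile part or most of its length with little overlap. The same boundaries should recur between wells, although each well may lack some pieces. Boundaries lying inside well-supported contigs will distinguish real modules from assembly breaks.

This would resemble Diplonema papillatum, whose cox1 comprises nine modules on separate circular chromosomes, joined at the RNA level. Your number of pieces and their breakpoints need not match, so compare them on a common protein alignment. Shared breakpoints would support common ancestry of the fragmentation, while demonstrating trans-splicing or editing would require RNA data.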